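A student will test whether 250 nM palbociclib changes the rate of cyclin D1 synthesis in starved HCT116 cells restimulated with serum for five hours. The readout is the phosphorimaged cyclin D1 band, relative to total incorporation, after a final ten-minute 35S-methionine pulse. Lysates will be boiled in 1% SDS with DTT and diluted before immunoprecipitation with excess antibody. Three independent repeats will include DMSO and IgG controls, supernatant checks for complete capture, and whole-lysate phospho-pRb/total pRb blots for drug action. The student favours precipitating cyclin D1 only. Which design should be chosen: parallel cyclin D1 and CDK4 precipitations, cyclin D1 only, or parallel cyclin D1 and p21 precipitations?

During the ten-minute pulse, a new cyclin D1 molecule takes up labelled methionine, leaves the ribosome and may join CDK4, with or without p21. Palbociclib could alter those associations, so in a native lysate I would worry that the antibody saw different fractions of the protein in treated and control cells. Here, though, the molecule is next boiled in 1% SDS with DTT. It unfolds and loses its partners, and dilution is unlikely to rebuild the complexes to any useful extent. A CDK4 or p21 precipitation would therefore recover essentially just CDK4 or p21. Their synthesis rates are separate questions, and neither offers a dependable reference under drug treatment.

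The unfolded cyclin then has to be captured. Residual SDS or DTT could impair the antibody, or the epitope could be lost, but dilution and excess antibody help, and the supernatant checks would expose incomplete recovery. The IgG control covers nonspecific bands. Even CDK4, which runs close by, should have been stripped away before it could contribute to the signal.

Could the molecule disappear before lysis? Cyclin D1 is short-lived, so altered degradation might masquerade as altered synthesis. Taking an illustrative half-life of twenty minutes, about 85% of the label incorporated during the pulse would remain at its end. Doubling that half-life raises the figure to about 92%. That could colour a very small difference, but it could not explain a substantial one, and precipitating a partner would not resolve it.

Changes in methionine uptake or overall translation should affect total incorporation too, so the ratio reports cyclin D1 synthesis relative to protein synthesis generally. Five hours after serum addition is also early for large secondary shifts in cell cycle distribution. If the band does not change, the phospho-pRb and total pRb blots will show whether the drug acted, while the DMSO controls and three independent repeats supply the comparison and its variability.

The extra precipitations would consume labelled lysate without improving this measurement. I would choose cyclin D1 only, as the student proposes.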